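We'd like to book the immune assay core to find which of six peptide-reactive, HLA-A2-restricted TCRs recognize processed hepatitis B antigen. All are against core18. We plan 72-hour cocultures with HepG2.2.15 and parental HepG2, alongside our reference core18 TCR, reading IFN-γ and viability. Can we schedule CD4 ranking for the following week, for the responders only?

That schedule lets a single line eliminate candidates, which is risky whenever a cell might make a protein but show little of the relevant peptide. Good receptors then look inactive. TCRs against envelope S172 can be lost this way on HepG2.2.15, perhaps because antigen is low and their avidity modest.

Yours, though, all recognize core18, which this line presents well, and your reference tests that very epitope in the same run. A failure beside a responding reference is therefore informative, and you need no additional screening lines.

Book both weeks. Set up on Monday with TCR-positive effectors at 1:1 to 1:50, and read on Thursday. Take forward the receptors that respond to HepG2.2.15 and leave parental HepG2 alone.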